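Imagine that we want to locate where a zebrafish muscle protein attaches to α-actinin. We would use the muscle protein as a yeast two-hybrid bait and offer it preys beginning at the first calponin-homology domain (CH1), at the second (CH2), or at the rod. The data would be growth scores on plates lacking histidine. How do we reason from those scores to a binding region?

Every prey containing CH2 also carries its first helix. Growth requires an expressed fusion with an accessible site, so it reflects everything the fragment retains. In mouse βII-spectrin tested against paralemmin-1, that helix suppresses the signal. Cuts between domains never separate it from the remainder of CH2, so they cannot distinguish suppression from poor binding.

It follows that we should add a prey starting just after the helix, a cheap step though unproven for actinin. Compare it with whole CH2, including empty-bait controls and blots. If it alone is strong and specific at similar abundance, map with it. If they match, keep CH2 whole.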